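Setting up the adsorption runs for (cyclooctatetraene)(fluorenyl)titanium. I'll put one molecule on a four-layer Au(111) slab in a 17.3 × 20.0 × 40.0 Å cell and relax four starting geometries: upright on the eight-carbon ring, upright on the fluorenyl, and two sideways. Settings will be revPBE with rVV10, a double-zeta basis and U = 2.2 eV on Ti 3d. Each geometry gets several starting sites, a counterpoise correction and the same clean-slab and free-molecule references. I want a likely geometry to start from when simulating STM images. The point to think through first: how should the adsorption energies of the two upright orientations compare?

Your adsorption energies will mostly reflect how much of the molecule lies close to the gold, through dispersion balanced against Pauli repulsion, with some charge transfer. Titanium is shielded in both upright poses, so the comparison is largely between a thirteen-carbon fluorenyl face and an eight-carbon ring. If contact area didn't matter, you would see a near tie, comparable to the scatter between sites. At roughly 0.1 eV per contacting carbon, I'd instead expect a gap of several tenths of an eV.

Could revPBE create that preference? Its exchange is fairly repulsive, and the pairing with rVV10 can shift absolute binding appreciably. However, both poses present conjugated carbon to the same surface, so most of that error acts in the same direction. Reversing the order would take a selective error of around a third of the binding energy, which is unlikely. It matters more for poses within roughly 0.1 eV of each other.

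The double-zeta basis could also reward the larger contact artificially, but your counterpoise correction addresses that, and the shared references cancel in the difference.

I expect fluorenyl-down to bind more strongly than the pose standing on the eight-carbon ring, by roughly 0.3 to 0.6 eV. Check that each is still upright after relaxation before labelling it. Fluorenyl-down is the better upright candidate for your STM simulations, but compare it with the relaxed sideways structures before choosing, since those can bring both ligands into contact with the gold.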